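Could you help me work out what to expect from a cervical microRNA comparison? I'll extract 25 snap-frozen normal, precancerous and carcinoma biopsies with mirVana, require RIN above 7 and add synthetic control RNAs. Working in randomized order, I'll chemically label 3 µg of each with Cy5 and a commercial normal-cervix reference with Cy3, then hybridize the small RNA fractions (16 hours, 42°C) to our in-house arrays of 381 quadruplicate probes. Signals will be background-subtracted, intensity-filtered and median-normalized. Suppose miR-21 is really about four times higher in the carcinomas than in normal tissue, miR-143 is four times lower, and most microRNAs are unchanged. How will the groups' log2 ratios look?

I start with what each spot measures, which is a biopsy's Cy5 signal divided by the Cy3 signal from the shared reference. Comparing two groups subtracts their log ratios, so the reference drops out, and a fourfold change becomes two log2 units.

My first concern is that the dyes are never swapped, and the commercial RNA may have been prepared differently from the biopsies. Either could shift particular probes well away from zero, even in normal tissue. However, every biopsy has the same dye and the same reference, so those offsets are shared across groups. Sequence-dependent chemical labelling largely cancels too, because each microRNA is compared with itself. To mimic a fourfold change, the bias would have to track diagnosis, and randomized processing of uniformly extracted, intact RNA makes that unlikely.

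Next I wonder about median normalization, which would mislead if the carcinomas changed most of their microRNAs in one direction. Here most are unchanged, so the median is a sound anchor, and two microRNAs moving in opposite directions will barely affect it.

Finally, I consider compression from residual background, cross-hybridization or saturation. Both microRNAs are normally abundant in cervical tissue, so even a fourfold drop in miR-143 should remain detectable. A background equal to a tenth of the higher signal would reduce fourfold to about 3.1-fold, or roughly 1.7 log2 units. That shrinks the effect without hiding it, provided the brightest spots are scanned below saturation.

I therefore expect carcinomas to sit about 2 log2 units above the normal biopsies for miR-21 and about 2 below for miR-143, probably slightly less in magnitude, with most other microRNAs showing group differences near zero. Normal biopsies should lie near zero, apart from probe-specific offsets, so I would use them as the baseline. The precancerous group may be intermediate, but your assumptions don't fix its position.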